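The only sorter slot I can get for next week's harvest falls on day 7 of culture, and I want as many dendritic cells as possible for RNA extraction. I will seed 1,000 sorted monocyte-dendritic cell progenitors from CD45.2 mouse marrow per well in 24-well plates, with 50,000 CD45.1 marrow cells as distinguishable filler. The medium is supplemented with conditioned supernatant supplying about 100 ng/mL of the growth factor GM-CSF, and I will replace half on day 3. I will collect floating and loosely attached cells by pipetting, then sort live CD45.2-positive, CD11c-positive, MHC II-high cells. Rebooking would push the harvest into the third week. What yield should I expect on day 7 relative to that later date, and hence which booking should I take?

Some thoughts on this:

Longer culture can give more dendritic cells from whole marrow in GM-CSF, but would that hold for these sorted cells? Whole marrow contains stem cells and early progenitors that keep supplying new precursors. Monocyte-dendritic cell progenitors lie further downstream and have little capacity for self-renewal. They divide in a limited burst and differentiate within roughly a week, with nothing upstream to replace them. The filler does contain earlier progenitors, but its offspring are CD45.1, so a well could look increasingly productive while the wanted population shrinks.

Could day 7 nevertheless be too early for high MHC II? These progenitors are only a few steps from dendritic cells, so a week should suffice. The fraction that is mature might rise later, but RNA yield depends on absolute numbers. Mature dendritic cells divide little and generally survive for days, so another week or more should lose more cells than it adds.

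Will the filler exhaust the medium first? About 51,000 cells is a light load for a 24-well plate, and with abundant GM-CSF and a day 3 feed, I expect the culture to last the week. By the third week, crowding and acidification would be further risks. And does pipetting leave the wanted cells behind? The firmly attached cells are mostly macrophages, while MHC II-high dendritic cells tend to float or attach loosely, so collection should be adequate.

What numbers are plausible? Four to six net doublings would turn 1,000 progenitors into 16,000 to 64,000 descendants. Only a portion will meet the gate and survive sorting, so thousands per well is a reasonable planning figure, though a rough one.

Keep the day 7 booking and run the culture as planned. I expect it to yield more CD45.2 dendritic cells than the third week, probably by severalfold or more, with a risk that very few would remain at the later date. I am confident of the direction, though much less so of the exact ratio.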